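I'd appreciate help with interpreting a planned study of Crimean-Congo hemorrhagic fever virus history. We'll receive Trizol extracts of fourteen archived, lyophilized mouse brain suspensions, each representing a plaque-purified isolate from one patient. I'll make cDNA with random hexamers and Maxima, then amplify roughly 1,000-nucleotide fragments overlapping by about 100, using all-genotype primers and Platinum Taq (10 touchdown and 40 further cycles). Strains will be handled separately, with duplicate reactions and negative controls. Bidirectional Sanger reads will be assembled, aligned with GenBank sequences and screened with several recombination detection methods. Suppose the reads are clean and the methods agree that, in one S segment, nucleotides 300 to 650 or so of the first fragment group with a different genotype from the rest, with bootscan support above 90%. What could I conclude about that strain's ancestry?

A stretch that groups with one genotype while both flanks group with another is the pattern expected from recombination within a segment. Reassortment swaps whole segments and cannot produce it. About 350 nucleotides should also contain plenty of signal, roughly a few dozen differences between genotypes.

With tiled amplicons, I would ask whether a mixed stock could have yielded different fragments from different viruses, creating a mosaic on assembly. That would put the apparent breakpoints at the overlaps between fragments. Both of yours lie inside the first amplicon, where reads in each direction run continuously across the changes in ancestry. Your isolates were also plaque-purified, and two templates amplifying together should give double peaks. Template switching during reverse transcription or PCR is a poor explanation as well, since it would require a second template and the same double-switch product to displace both parents in duplicate reactions. A mixed stock therefore doesn't credibly explain this result.

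You could conclude that the strain has a well-supported recombinant S segment. Most of it descends from one genotype, while approximately nucleotides 300 to 650 came from a lineage related to the other, implying that an ancestor shared an infected cell with that lineage, presumably in a tick or vertebrate host. Report the two parental groups and the breakpoint intervals, and show separate trees for the tract and the remainder of the segment.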